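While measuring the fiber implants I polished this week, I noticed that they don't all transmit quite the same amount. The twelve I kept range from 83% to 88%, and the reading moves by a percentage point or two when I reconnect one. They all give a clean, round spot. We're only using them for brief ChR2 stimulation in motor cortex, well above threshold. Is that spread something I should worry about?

No, that's a good batch. The usual acceptance cutoff is about 70 to 80% transmission, and a shift of one or two points on reconnection is normal for a ferrule and sleeve. With 10 mW going in, your implants would deliver 8.3 to 8.8 mW, a difference that won't matter for ChR2 stimulation well above threshold.

Use all twelve at one setting, assuming 85% transmission, so about 5.9 mW at the patch cord gives 5 mW at the tip. Note each implant's value before surgery, and wipe the ferrule faces with alcohol before connecting, since dirt can cost you more light than this spread does.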